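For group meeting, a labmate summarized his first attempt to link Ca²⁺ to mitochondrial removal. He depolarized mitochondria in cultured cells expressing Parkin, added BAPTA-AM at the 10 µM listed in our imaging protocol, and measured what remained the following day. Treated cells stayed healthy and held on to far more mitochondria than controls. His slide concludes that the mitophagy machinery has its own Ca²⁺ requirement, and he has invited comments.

The detail that stands out is the 10 µM borrowed from an imaging protocol. That much BAPTA-AM can halt general autophagic turnover, and his endpoint depends on that turnover. The leftover mitochondria may simply be one of many cargoes going undigested.

Before keeping the conclusion, he should titrate the chelator at 0, 2.5, 5 and 10 µM in both resting and depolarized cells, with loading unchanged. Each condition needs two wells, one receiving 200 nM bafilomycin A1 for roughly two hours. On an LC3 blot corrected for loading, subtracting LC3-II in the well without bafilomycin from its partner gives the flux. He should then remeasure clearance only at concentrations where this difference remains close to vehicle.

Halving the dose may be enough, since 5 µM can spare measurable flux while still hindering mitophagy in Parkin-expressing RPE1 cells. That window is not established for other lines, so his blots must confirm it. If the phenotype vanishes at every dose that preserves flux, he should withdraw the claim of specificity.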